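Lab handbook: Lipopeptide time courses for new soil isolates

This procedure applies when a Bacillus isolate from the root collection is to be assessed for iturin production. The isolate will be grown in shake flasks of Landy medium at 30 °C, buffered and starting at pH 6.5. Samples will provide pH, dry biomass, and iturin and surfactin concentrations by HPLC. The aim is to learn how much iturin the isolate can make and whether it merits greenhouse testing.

The usual approach is to match pKa to pH and pick MES, but pKa says nothing about what a reagent does to biosynthesis. In Landy flasks of *B. subtilis* ATCC 6633 starting at pH 6.5, 100 mM MES gives roughly a sixth as much mycosubtilin as 100 mM MOPS, and the reagent inhibits production even at constant pH. Whether other strains and products suffer likewise is unsettled, so check before judging an isolate.

1. Prepare the default medium with 100 mM MOPS, which is 20.9 g/L of the free acid. Its advantage in ATCC 6633 makes it the sensible first choice.

2. Prepare two more versions, one with 100 mM MES and one without buffer. MES flasks alone cannot distinguish a weak producer from a suppressed one. Record the MES lot, since lots may not all behave alike.

3. Adjust all three to pH 6.5 and inoculate replicate flasks from one preculture. This keeps starting pH and inoculum from being confused with buffer effects.

4. Follow pH and biomass for at least 72 hours. Buffered cultures still drift, by just under one unit for ATCC 6633 in MOPS, and biomass lets you separate poor growth from poor production.

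5. Quantify iturin and surfactin separately at every sampling. Lipopeptides can peak at different times, so a combined figure can point to the wrong harvest. Low surfactin alone is not evidence of inhibition.

6. Compare peak iturin titer and iturin per gram of biomass across the three media. A shortfall with MES reveals a penalty but does not explain it. Separating inhibition from drift would take pH-controlled cultures with and without MES.

7. Adopt MES only if it equals or exceeds both alternatives on both measures. Otherwise, assess the isolate in whichever of the other two media performs better.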